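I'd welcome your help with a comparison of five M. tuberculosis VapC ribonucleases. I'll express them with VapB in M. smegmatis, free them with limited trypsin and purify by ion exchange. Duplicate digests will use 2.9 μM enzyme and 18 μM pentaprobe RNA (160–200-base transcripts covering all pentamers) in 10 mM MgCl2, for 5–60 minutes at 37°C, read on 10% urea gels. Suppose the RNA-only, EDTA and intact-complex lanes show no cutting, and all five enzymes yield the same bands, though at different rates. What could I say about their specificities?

Your enzyme starts in M. smegmatis, so a host nuclease could travel with all five preparations and give identical bands. However, it should also cut in the intact-complex lanes, and RNase A-like contamination from trypsin should survive EDTA. A contaminant would need to be both metal-dependent and introduced or activated by trypsin treatment, which is much less likely than liberated VapC doing the cutting.

Could the RNA itself dictate the pattern? Folding in magnesium will hide some sites, but the clean RNA-only lanes exclude spontaneous breakage. To make different specificities converge, folding would have to conceal nearly every distinguishing site across a diverse set of transcripts. That is unlikely, and your time course helps distinguish preferred early cuts from shared stable end products. On the gel, tiny fragments escape and cuts a few bases apart may merge, but different motifs should still shift many visible bands.

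You can say that the five VapCs share the same, or very similar, cleavage specificity on pentaprobe RNA under these conditions. Naming the motif requires mapping the ends, for example by mass spectrometry. The rates are apparent activities, since trypsin may leave different active fractions, and their cellular targets could still differ through recognition of folded tRNA or rRNA.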